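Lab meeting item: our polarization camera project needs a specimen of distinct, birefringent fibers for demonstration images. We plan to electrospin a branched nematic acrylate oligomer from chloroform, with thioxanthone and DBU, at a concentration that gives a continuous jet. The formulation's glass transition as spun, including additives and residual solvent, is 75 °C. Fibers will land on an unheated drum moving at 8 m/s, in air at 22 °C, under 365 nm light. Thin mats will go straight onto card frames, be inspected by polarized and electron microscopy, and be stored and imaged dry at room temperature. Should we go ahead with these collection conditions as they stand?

We need the camera to see separate fibers that change the polarization of transmitted light, so we start with what could erase either their outlines or their retardance. A nematic oligomer that lands soft can flow at crossings and lose its alignment before ultraviolet crosslinking fixes it. Our glass transition, however, is 75 °C with the additives and residual chloroform already counted, which puts the fibers 53 degrees below it on collection. They will be glassy, with their shape and the orientation from jet stretching frozen in. Further solvent loss should only widen that margin.

Could the lamp or reaction heat close the gap? We have thin fibers on an unheated drum moving through room air at 8 m/s, so heat escapes quickly and a rise of fifty degrees is implausible under ordinary curing illumination. Low mobility and oxygen may well leave the acrylates incompletely reacted, and a good image would tell us nothing about cure. That would matter if we heated or swelled the fibers, but dry storage and imaging at room temperature require only the glass. An oligomer glass may be brittle, although card frames provide support and an occasional break will not spoil a demonstration.

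Next we ask whether bright fibers could mislead us. Edge scattering and depolarization in a thick mat can both pass light between crossed polarizers without molecular alignment. Our mats are thin, though, and the planned polarized microscopy will show whether the body of each fiber extinguishes and brightens on rotation. Electron microscopy will distinguish single fibers from fused bundles. Could truly aligned fibers look dark instead? With an illustrative birefringence of 0.1, even a half-micrometre fiber gives 50 nanometres of retardance, which is readily visible. Crossed fibers can cancel locally, but the rotating drum favours a common direction and a thin mat limits overlap.

We are left with little risk of fusion or lost birefringence, and should go ahead with the collection conditions as they stand.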